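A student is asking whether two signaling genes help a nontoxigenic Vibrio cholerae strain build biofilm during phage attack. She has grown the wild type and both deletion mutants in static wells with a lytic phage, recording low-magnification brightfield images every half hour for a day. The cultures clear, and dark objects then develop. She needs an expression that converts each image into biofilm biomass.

First grow a strain lacking essential matrix synthesis genes, with and without phage, beside the others for a full run. Delete redundant systems too, and do not substitute a regulatory mutant. The need for this control follows from how the signal arises.

Any dense group of cells blocks light, so thresholded signal is S = B + A, where B is matrix-dependent biofilm and A is other aggregated material. After lysis, matrix-deficient cells can form large aggregates, possibly pushed together by released polymers, while wild type forms none. In that case:

S(wild type) − S(mutant) = B(wild type) − B(mutant) − A(mutant).

The measured defect shrinks by A(mutant), and reverses if that term exceeds the true difference. In the infected null, B = 0, so its images show exactly what to exclude.

To obtain objects, invert each image, normalize local contrast, apply a Gaussian blur, use one fixed threshold, and median-filter the mask. Compare connected components from the infected null and wild type across time. If the aggregates are larger, choose an area c below them but above mature wild-type colonies. Then, for every well:

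B ≈ the sum of inverted intensity within components of area ≤ c.

Report the excluded aggregates as a separate phenotype. Before fixing c, confirm in held-out wells that the infected null gives nearly zero, that merged wild-type and small mutant colonies survive, and that nearby cutoffs preserve the conclusion. Because c was chosen to remove mutant objects, verify the ranking with a matrix stain or reporter.

This derivation assumes discrete, separable objects, so confluent films or overlapping sizes call for matrix labeling. For very large genuine communities, also skip local normalization, which suppresses broad structures. Instead, fit a Gaussian mixture to the intensities, subtract the lowest component mean, and apply a fixed threshold. Support for the filter is narrow, so let the null reveal whether A matters with your phage.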